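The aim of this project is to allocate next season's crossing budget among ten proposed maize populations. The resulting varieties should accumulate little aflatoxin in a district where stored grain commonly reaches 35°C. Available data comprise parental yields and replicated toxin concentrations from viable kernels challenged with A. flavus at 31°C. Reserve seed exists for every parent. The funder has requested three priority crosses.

Before ranking any cross, we will reassay the candidate parents at 35°C alongside 31°C, keeping other conditions identical. Existing values cannot justify the budget, because warmth can abolish kernel resistance while scarcely slowing aflatoxin accumulation. We will model log toxin by parent, temperature and their interaction, then carry each parent's worst temperature mean into the ranking with yield. Only crosses whose resistance donor stays comparatively clean at both temperatures will be funded. Evidence on how commonly resistance collapses is sparse, so each donor will be measured directly. If none qualifies, we will source new donors.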